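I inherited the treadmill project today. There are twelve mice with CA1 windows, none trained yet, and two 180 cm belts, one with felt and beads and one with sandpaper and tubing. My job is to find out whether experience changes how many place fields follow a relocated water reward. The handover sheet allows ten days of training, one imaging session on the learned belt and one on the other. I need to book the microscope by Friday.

Suppose the other belt gives me mostly reward-following cells. Could I credit novelty? It would also be the second place these mice had done this task, and that never wears off. Goal referencing can dominate a second environment even after equal training. So my most important booking is a third session, once belt two has as many laps as belt one had.

I shouldn't presume the answer. The case for a lasting bias is slight and says nothing about permanence. Labs get different outcomes, with spatial coding holding up in virtual reality, and the reason is unknown. I have to find out on this rig.

I'll start half the mice on felt and half on sandpaper, keep the water fixed during training, and log laps. The baseline must precede any contact with belt two, because I can't count on recovering it afterward. Then come the first-exposure and matched-lap tests. A drop back toward baseline would point to novelty, and a sustained bias to history.

Time or repeated moves might also raise goal coding, so four mice will stay on belt one and be tested on the same dates. Separate cohorts, each getting just one move, would be cleaner if I can get more animals.

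Every test will run about 100 laps, a 90 cm move, and 100 more. Keeping cells with reliable fields in both halves, I'll convert each peak change Δ to d = min(|Δ|, 180 − |Δ|). I also need a fixed-reward session to see where the shift histogram meets chance. If that is 15 cm, d ≤ 15 means space-referenced, d ≥ 75 means goal-referenced, and anything between is intermediate. Chance then gives each referenced class 30/180, or one sixth.

I'll plot all three fractions for every mouse. To avoid relying on cutoffs, I'll correlate population vectors between halves, aligned first by belt and then by reward. Finally, I'll see whether goal fields bunch after the water or cover the whole loop.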